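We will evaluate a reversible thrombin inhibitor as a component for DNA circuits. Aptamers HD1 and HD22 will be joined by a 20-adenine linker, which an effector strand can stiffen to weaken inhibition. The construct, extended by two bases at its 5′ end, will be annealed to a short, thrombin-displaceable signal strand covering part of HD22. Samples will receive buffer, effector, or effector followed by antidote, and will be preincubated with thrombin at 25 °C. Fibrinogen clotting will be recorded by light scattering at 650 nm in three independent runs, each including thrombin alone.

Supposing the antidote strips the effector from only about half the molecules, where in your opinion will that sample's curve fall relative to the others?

The readout follows free thrombin activity, so stronger inhibition delays the rise in scattering. Thrombin alone should clot first. The buffer sample should clot last, because its flexible linker lets HD1 and HD22 bind the two exosites together. The effector makes that linker a stiff duplex, weakening joint binding and bringing clotting forward.

Could the two extra bases or the signal strand upset this order? They might shift affinity somewhat, especially as thrombin must displace the strand to engage HD22. To erase the switch, however, they would have to disable an aptamer or block the linker. Two terminal bases are unlikely to do that, and the short strand is designed to leave during binding, which the preincubation allows. All three samples also carry the same modifications, so the buffer and effector curves already include any effect they have.

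Stripping half the effector leaves a mixture of restored, strong inhibitor and stiffened, weak inhibitor. This will inhibit more than the effector sample and less than the buffer sample. The delay need not be halfway, since clotting time is not linear in inhibitor concentration. If the construct is in ample excess over thrombin, the restored half could recover much of the inhibition.

The antidote curve should therefore fall between the effector and buffer curves, with clotting in the order thrombin alone, effector, effector plus antidote, and finally buffer.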